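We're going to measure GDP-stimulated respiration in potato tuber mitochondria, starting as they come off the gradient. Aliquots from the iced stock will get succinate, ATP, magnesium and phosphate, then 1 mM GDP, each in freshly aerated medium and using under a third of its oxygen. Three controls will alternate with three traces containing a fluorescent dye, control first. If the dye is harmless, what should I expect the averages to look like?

Oxygen depletion would be the usual concern, but your traces stop well short of it. What makes prediction harder is that one average contains the first use of a new preparation and the other doesn't. Alternating keeps the bias from slow aging small. When material instead drops abruptly to a steady level, all of the early excess stays with the group that led off.

Baker's yeast mitochondria can do this in your assay, with GDP raising respiration about 2.3-fold in the first trace and about 1.25-fold for hours after. Were potato the same, your control increments would run roughly five, one and one in relative units, against three ones with dye. A harmless dye would seem to inhibit by nearly 60%. If potato has no such drop, the averages should be similar. I can't say which you'll get, because the yeast evidence is from a single laboratory and the mechanism hasn't been established.

You can find out while protecting the comparison. Make the first GDP trace a dye-free one that you have committed to reporting alone. Some 15–30 minutes on, begin repeating vehicle traces, subtracting each one's baseline, until two successive responses agree within your ordinary scatter. Don't substitute a rest on ice, since even in yeast it is unclear whether elapsed time or run order matters. Once the response is steady, run dye and vehicle in balanced order, with a final vehicle check. Those are the averages that should match if the dye is harmless.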